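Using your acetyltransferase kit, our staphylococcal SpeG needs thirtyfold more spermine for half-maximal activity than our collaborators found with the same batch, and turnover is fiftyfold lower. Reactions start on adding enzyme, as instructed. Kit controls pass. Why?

My best bet is order of addition. Staphylococcal SpeG diluted in plain buffer and added last can be far slower and need much more spermine than enzyme kept with its polyamine. Spermine binds allosteric sites and alters assembly, which may prime the enzyme, although the mechanism is unproven. Passing controls show that the detection works, but not that the protocol suits SpeG.

Dilute the enzyme to 100 µg/mL with 4 mM spermine, then make a 40× working stock with 0.4 mM, counting the 10 µM final carryover. Preincubate at each test concentration and start with acetyl-CoA. Try ten minutes of preincubation, lengthening it until rates stop changing. Begin near 1 nM monomer, and cut time or enzyme to keep conversion under 10%.

Next come reaction conditions, especially pH. Spermine needs an unprotonated amine to accept the acetyl group, so lower pH can both reduce turnover and raise the concentration needed. High salt can also weaken polyamine binding.

Get your collaborators' exact protocol and run spermine curves in both buffers, starting each either with polyamine-free enzyme or with acetyl-CoA as above. Match temperature, detergent, enzyme and acetyl-CoA concentrations, and measure the pH of the complete mixtures. Adopt whichever change restores activity, rerunning the CoA standards if you switch buffer. If the thiol reagent is present during your reaction, also try adding it after quenching, since it may inhibit the enzyme.

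If nothing helps, exchange enzyme aliquots and spermine stocks, as the same batch can suffer in shipping or thawing. Compare raw rates and calculations too, because turnover per dodecamer is twelve times turnover per subunit, although that would not explain the spermine shift.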